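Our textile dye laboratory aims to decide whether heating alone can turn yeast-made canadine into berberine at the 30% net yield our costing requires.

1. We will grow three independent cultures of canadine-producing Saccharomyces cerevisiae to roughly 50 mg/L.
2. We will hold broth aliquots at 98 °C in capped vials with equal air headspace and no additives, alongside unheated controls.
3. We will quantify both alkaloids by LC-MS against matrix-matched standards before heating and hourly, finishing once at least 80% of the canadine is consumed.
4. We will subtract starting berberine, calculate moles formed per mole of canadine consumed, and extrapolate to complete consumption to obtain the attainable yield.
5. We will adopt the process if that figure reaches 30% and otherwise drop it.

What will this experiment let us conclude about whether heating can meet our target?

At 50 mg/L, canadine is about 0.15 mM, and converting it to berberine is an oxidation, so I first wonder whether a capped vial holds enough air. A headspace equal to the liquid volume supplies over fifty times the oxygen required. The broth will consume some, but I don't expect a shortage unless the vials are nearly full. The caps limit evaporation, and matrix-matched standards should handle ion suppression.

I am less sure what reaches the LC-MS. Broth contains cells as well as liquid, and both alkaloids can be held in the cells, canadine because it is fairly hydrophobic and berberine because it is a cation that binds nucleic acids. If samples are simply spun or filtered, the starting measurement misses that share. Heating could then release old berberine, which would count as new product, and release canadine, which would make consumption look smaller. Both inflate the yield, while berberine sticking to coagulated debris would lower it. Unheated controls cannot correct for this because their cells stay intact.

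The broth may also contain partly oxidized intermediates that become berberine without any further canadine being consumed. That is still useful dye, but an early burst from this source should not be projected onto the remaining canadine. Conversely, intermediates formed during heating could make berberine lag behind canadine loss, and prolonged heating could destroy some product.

How much could such a lag hide when you stop? The conversion removes four electrons, probably in two stages, and canadine counts as consumed after the first. If the second is slower, most of the future dye could still be waiting in a form you do not measure. Suppose 100 parts of canadine have become 20 of canadine, 16 of berberine and 64 unaccounted for. Your calculation gives 20% and drops the process, yet if half of the missing material later became berberine, the yield would be 48%. Even a result well below target could therefore be a false failure.

As written, the experiment can show success if net berberine actually reaches 30% of starting canadine, but it cannot establish the attainable yield or justify dropping the process. I would keep heating, however little canadine remains, until berberine stops rising between samples taken many hours apart, extracting whole aliquots to include material held in cells. Then divide the highest net berberine by starting canadine, in moles, and adopt the process if that reaches 30% across the three cultures.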